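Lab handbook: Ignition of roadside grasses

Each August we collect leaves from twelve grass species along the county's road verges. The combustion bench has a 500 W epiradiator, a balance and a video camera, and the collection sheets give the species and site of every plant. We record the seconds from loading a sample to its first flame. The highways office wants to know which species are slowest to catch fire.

An ignition delay arises because leaves need time to heat. Fine blades touching a 500 W disc can ignite instantly, leaving nothing to compare.

1. Support samples on 2-mm wire mesh about 1 cm above the disc, because gentler heating stretches delays to roughly 1–4 s.
2. Check for 370–400 °C at the empty mesh with a thermocouple, since heaters differ.
3. Try your thinnest, driest leaves first, as these settings rest on limited evidence. Raise the mesh unless their delay clearly exceeds loading time.
4. Lock the height so that every species receives equal heating.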